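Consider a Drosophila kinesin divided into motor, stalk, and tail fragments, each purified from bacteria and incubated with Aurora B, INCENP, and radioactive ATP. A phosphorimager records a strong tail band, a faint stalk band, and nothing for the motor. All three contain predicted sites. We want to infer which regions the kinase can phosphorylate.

At low conversion, a band's background-subtracted signal is roughly S = c × n × a × k. Here c collects the shared assay conditions, n is the moles of substrate, a is the fraction presenting an accessible site, and k is that site's reactivity.

Dividing by n removes loading differences but leaves the product a × k. Ranking sites by brightness therefore assumes similar accessibility. A flexible tail may have a near one, whereas a misfolded motor may have a near zero. Thus S = 0 does not imply k = 0.

To separate these possibilities, change the fragment while preserving the site. Make nested pieces of about 120 residues around each motor cluster, cutting in loops and retaining flanking residues. Compare S/n with the parent's, including kinase-dead, tag-only, and no-substrate controls. How often shortening recovers signal is unknown.

Any reproducible, kinase-dependent positive advances the region. Since biological importance appears nowhere in the formula, mutate its conserved sites regardless of brightness. Drop it provisionally only if short, soluble pieces fail too. Finally, truncation can raise a above its natural value, so seek confirmation in native protein.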